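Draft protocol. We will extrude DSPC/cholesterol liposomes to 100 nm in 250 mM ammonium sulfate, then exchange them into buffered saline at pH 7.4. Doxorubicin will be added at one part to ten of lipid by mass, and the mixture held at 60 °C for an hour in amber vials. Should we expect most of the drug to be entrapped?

Comments. Heat is being used to hurry a solute across a barrier that must also hold a gradient. That can backfire if the barrier is already permeable when cool, since warming may then add mostly leakage. Span 60/cholesterol/Solutol niosomes are such a case. They load doxorubicin better at room temperature than at 60 °C, apparently because heat drains their gradient.

Your vesicles, however, are built from DSPC, a rigid phospholipid whose chains melt near 55 °C. They admit the drug slowly when cool and retain a working gradient when warm. Expect high entrapment, and proceed as drafted.

1. Exchange the outside solution for the buffered saline.
2. Add the drug and hold at 60 °C for the hour.
3. Cool, remove free drug and measure entrapment.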